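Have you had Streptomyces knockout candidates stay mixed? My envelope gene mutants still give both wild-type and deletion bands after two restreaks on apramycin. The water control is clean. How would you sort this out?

Persistent mixtures are a familiar problem in Streptomyces, but my first suspicion is a single crossover. That carries both alleles and stays apramycin resistant however often you restreak. Patch onto the backbone's antibiotic (kanamycin for a standard Redirect cosmid) or run a backbone PCR. If the backbone is present, grow for one or two rounds of sporulation without selection, then screen 100 to 200 colonies for apramycin resistance and loss of the backbone marker.

If the backbone is gone, you probably have mixed mycelium. Hyphae contain many chromosomes, so resistant ones can shelter wild-type copies. Harvest spores from SFM, filter through cotton wool, and plate dilutions on apramycin to get well-separated colonies. Include the small, late ones, since envelope mutants are often sick. If the strain won't sporulate, regenerate protoplasts or plate finely fragmented mycelium instead.

Confirm candidates with PCR across both junctions, using one primer outside each homology arm where practical, plus a pair inside the deleted region. Run parental DNA alongside, and sequence the wild-type band once to rule out a paralog.

If wild type persists through single-spore purification, suspect an essential gene with a retained or duplicated copy. Try osmotic support with 10% sucrose and extra magnesium. For a peptidoglycan synthesis gene with a possible backup enzyme, select and restreak on L-phase medium (LPMA, 20% sucrose) through the second crossover, since routine agar can block recovery of a mutant that later grows normally on it. This applies to Kitasatospora murG and may not carry over, so run both media. Move confirmed mutants off LPMA promptly to avoid selecting wall-free variants. Failing that, repeat with a second copy integrated at an att site. If the native copy is lost only then, move to inducible depletion.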